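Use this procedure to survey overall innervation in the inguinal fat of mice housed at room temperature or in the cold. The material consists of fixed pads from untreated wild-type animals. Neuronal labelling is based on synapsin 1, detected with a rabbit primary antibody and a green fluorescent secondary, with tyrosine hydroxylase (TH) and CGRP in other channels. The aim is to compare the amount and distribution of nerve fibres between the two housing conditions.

The green signal here comes from an antibody bound to the animal's own synapsin 1, which most nerves in this depot contain. Trouble arises when the hSyn1 promoter fragment drives a reporter from systemic AAV9, because TH and CGRP axons can then go unlabelled. That application calls for EF1α and, as results are mixed between labs, a co-stained pilot to check coverage. These mice received no vector, so ordinary immunostaining is appropriate.

1. Wash the fixed pads in PBS and cut matching regions, using the lymph node as a landmark, because innervation varies along the depot.
2. Permeabilise and block the pieces in detergent and normal serum, so that antibodies penetrate with little nonspecific binding.
3. Incubate with the three primary antibodies for several days with gentle rocking. Use different host species to keep the channels separate, and process both housing groups together.
4. Wash thoroughly, add cross-adsorbed secondary antibodies, and wash again. Include a piece without primaries to reveal autofluorescence and secondary binding.
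5. Clear or mount every piece in the same way, since lipid scatters light and processing can change tissue volume.
6. Acquire confocal stacks at fixed settings, sampling bundles, vessels and parenchyma. Confirm that staining extends through the analysed depth, because poor penetration resembles sparse innervation.
7. Trace fibres while blinded to housing, and report length per volume for each marker. Record adipocyte size too, because shrinking cells can raise density without any nerve growth.
8. Use the synapsin channel for the broad survey and the other two to describe fibre classes. Report TH fibres as TH-positive, since some sensory neurons also express that enzyme.
9. Average the fields within each mouse and compare the groups, treating the animal as the independent unit.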